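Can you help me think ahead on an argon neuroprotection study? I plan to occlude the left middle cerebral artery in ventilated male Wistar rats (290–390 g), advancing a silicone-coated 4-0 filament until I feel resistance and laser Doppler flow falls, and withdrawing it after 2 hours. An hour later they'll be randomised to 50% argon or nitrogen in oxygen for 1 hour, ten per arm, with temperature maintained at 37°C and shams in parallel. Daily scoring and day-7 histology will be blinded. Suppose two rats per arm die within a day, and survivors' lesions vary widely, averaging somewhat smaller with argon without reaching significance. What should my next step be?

Treat that result as inconclusive, and use it to plan an adequately powered repeat. Report the difference with its confidence interval, which will probably include both no effect and worthwhile protection.

Eight survivors per arm give 80% power only for a difference of about 1.5 standard deviations. If the standard deviation is, say, 40% of mean lesion volume, that means a reduction of roughly 60%. Detecting a 25% reduction would take about 40 survivors per arm, or 50 randomised. Base your calculation on your observed spread and the smallest benefit worth pursuing.

The early deaths could bias a comparison of survivors, but 20% mortality is unsurprising after two hours of occlusion, and equal losses give no particular reason to suspect that either arm was favoured. Report them and rank them worst in a sensitivity analysis.

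Wide scatter is also usual in this model. A narrower weight range and a prespecified Doppler threshold, applied before randomisation, may reduce it. Keep the treatment and blinding, and run a fresh cohort with one primary endpoint.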